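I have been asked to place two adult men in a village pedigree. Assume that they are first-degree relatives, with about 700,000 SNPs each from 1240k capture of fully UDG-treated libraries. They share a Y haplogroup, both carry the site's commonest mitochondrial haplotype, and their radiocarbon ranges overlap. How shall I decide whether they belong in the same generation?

Deamination is the obvious worry, but full UDG treatment removes most of that damage. What matters more is that the background evidence allows two answers, since a father and son can both carry a common maternal lineage. If I break a tie with one overall statistic, any error in it goes straight into my conclusion unchallenged.

The tempting tiebreaker is lcMLkin's k0, its estimate of how much genome is wholly unshared. Yet parent and child can land among siblings even past 500,000 SNPs. As the cause is unknown, I can't assume that UDG prevents it. I might draw a father and son as brothers.

I'll decide from the layout of their sharing instead. After imputing each man separately in GLIMPSE, I'll see whether ancIBD's segments over 12 cM cover nearly all the autosomes or only about three quarters. Without imputation, I'll also trace mismatches in 1 Mb windows, smoothed as necessary. Brothers should reach both the unrelated rate and half of it over long stretches, while father and son should stay midway between. I'll place the men only if both views agree.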